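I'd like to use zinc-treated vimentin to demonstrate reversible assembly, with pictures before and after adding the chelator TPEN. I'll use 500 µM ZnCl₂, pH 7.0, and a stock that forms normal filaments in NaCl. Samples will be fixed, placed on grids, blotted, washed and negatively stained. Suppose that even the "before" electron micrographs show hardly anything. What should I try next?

Most people would blame the protein, but its normal assembly in NaCl makes a bad stock unlikely.

I'd look at the journey from tube to image, during which most of the sample is thrown out. A product that travels with the waste goes unseen, however much was made. Microbiologists meet this with bacteria that make a fluorinated sugar phosphate: it collects mainly in the medium, so testing only the harvested cells suggests a dead pathway.

For you, the unexamined fraction is the liquid blotted and washed off the grid. If the assemblies leave with it, you might abandon a working demonstration, believing that there was nothing to reverse.

Zinc can turn vimentin into bundles large enough to see optically, even when fixed grids show only scattered debris. They probably adhere poorly or wash off, though that hasn't been tested. Try assembling them on a glass slide, using 5 µL of 10 µM vimentin and 5 µL of 1 mM ZnCl₂. Include 2.5 mM final zinc as a positive control. After 15 minutes under a coverslip, without drying or washing, take your pictures by differential interference contrast, and by fluorescence with FITC-labelled protein mixed 1:4 with unlabelled. For the "after" picture, allow 30 minutes with 1 mM TPEN against the 500 µM zinc, which should disorganize the fibres. Reserve the grids for showing NaCl filaments.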